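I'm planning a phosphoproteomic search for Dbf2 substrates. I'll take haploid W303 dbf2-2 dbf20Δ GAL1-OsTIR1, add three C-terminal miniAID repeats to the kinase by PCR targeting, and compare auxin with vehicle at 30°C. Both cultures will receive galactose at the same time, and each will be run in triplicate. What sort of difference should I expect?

The sugar shift won't confound you, since both cultures get it.

Your vehicle sample, though, presumes that a modified molecule works until you switch it off. Anything fixed to a molecule can interfere with its partners from the outset. In live RNA imaging, a dye on the protein-binding end of a Cas13 guide can abolish labelling, probably by spoiling its shape or recognition. Your degron sits on a partly disabled kinase whose only backup is deleted, and probably leaves too little activity for life. I expect you to have no correct strain to compare, and a stray survivor could give you a meaningless substrate list.

This fusion is lethal in dbf2-2 dbf20Δ cells without auxin or galactose, and so is the single-repeat version. Bring in the dominant allele CDC14-TAB6-1 before tagging. It partly bypasses the downstream step, so the three-repeat strain grows, though galactose plus auxin still halts proliferation. Because deregulated Cdc14 itself changes phosphorylation, keep that allele in every control, match cell-cycle stage, and choose your harvest time from a western blot of depletion.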